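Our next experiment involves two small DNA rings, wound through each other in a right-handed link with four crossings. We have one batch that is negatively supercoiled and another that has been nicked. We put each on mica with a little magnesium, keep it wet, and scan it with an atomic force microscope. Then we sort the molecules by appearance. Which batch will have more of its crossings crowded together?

These pictures form only after the DNA lies down, and on magnesium-treated mica that converts most plectonemic writhe into twist. So supercoiling largely stops making things compact. The link, however, still induces positive writhe. A nicked ring yields and folds, crowding the crossings, while a negatively supercoiled ring resists and stays open. Check unlinked plasmids in your buffer, and if their plectonemes are mostly gone, bet on the nicked batch. Then count shapes to test your bet, because we know this for only one geometry under these conditions.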